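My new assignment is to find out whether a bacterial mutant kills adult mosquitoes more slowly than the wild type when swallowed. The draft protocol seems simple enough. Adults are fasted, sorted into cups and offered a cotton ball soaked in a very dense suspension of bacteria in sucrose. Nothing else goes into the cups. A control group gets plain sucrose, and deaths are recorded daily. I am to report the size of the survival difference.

The detail that matters is that the suspension is the only drink. Exposed mosquitoes would face infection and water restriction together, while controls would face neither. They might avoid the liquid, need more water after gut damage, or reinfect themselves through thirst, although none of these explanations has been tested. Nor can I assume the effect cancels between strains. Water may buy a few days with a wild type and approaching two weeks with an attenuated mutant. I will revise the draft as follows.

1. I will provide two cotton feeders per cup, controls included, spaced so that nothing wicks across. One will hold 10% sucrose with or without bacteria, and the other sterile water.
2. I will keep water there throughout and replace it daily. All sugar feeders will be renewed on one schedule, and exposed cups will get no clean sugar.
3. I will keep matched no-water cups from the same cohort for both strains and the control. If I can afford just one condition, it will have water.
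4. At 24 to 48 hours, I will plate about six guts per group from spare cups on selective agar, in both conditions. I want at least four positives in exposed groups and none in controls. Later counts will check for clearance.
5. I will calculate each treatment's water effect as median survival with water minus median survival without it. Then I will test the strain-by-water interaction in a survival model accounting for cup and cohort, and report the conditions separately.

If excess deaths persist with water, thirst alone is unlikely to explain them. Better survival with unchanged gut loads would point to water stress, whereas falling loads could mean less exposure or clearance. My expected sizes are tentative, may shift with humidity and feeding schedule, and are not established at low doses, so I will rely on my own paired cups.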